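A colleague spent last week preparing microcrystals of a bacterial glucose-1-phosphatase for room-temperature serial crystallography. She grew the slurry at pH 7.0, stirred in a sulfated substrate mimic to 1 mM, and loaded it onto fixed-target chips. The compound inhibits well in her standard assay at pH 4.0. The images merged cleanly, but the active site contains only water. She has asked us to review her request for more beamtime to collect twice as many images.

More images cannot reveal an absent ligand. Charged mimics can lose roughly a hundredfold in potency across 2.5 pH units, whatever the crystal size, so her assay does not establish binding in the slurry. She should measure IC50 at fixed substrate concentration from pH 7.0 down to about 3, then exchange the slurry into concentrated buffer at the most inhibitory pH it tolerates, with inhibitor near saturation. Those conditions must persist on the chip. The precedent is a single enzyme, so she should run the assays before booking beamtime.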